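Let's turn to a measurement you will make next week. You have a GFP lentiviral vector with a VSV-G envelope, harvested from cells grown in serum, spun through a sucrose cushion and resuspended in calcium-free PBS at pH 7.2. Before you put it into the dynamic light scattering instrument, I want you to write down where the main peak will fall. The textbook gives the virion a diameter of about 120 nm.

Be ready for 400-500 nm. These virions stick together despite their negative charge, and your purification removed the serum proteins that keep them apart. To identify the clusters, add increasing serum to several vector dilutions, keeping the pH below 7.4. As serum per virion rises, the large peak should give way to particles around 60-100 nm. Serum scatters too, so run serum blanks and confirm that the treated sample keeps its signal through a 0.2 µm filter. These sizes come from one laboratory, so check them on your own preparation.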